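Read hastily, a phage plate with an opaque spot but no individual plaques says that the bacterium is not a host. Sometimes it is one. Plaques appear only when successive infections spread through the agar, and a phage that fails at this may still multiply measurably in liquid culture.

A blank blot can mislead users of AirID, an enzyme that marks neighbouring proteins with biotin. On its own it leaves no detectable mark on itself, possibly for want of exposed lysines, although it marks a suitable substrate. Both tests depend on the activity plus something else, and give the same blank whichever is lacking.

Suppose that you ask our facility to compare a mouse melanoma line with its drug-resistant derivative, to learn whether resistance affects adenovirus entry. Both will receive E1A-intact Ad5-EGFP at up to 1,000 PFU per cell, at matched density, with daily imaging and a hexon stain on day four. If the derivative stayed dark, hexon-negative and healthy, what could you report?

Those measurements depend on entry plus the cell's support for later events. EGFP and hexon stand where the plaque and the self-applied mark stood, so their absence cannot separate exclusion of virus from an infection that stalls inside. Reporting an entry defect could send you after a receptor change that doesn't exist.

You could report only that reporter, hexon and killing were undetected. Mouse tumor cells with that profile can still express E1A, raise MHC I and CD80, and respond to treatment in animals. Please send lysates of both lines from 24 and 48 hours, at 0, 10, 100 and 1,000 PFU per cell, for an E1A blot. Add an immediately washed sample and a permissive human line. New E1A establishes entry, and we advise setting a line aside only when it has none at the highest dose and the human control works.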